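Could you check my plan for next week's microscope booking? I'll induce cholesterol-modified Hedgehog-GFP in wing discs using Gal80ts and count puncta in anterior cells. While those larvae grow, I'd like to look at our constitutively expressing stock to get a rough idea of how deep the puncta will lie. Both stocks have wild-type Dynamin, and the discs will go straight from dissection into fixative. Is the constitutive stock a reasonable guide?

Yes, it is. Expression history becomes a concern for this purpose under an endocytosis block, when constitutive Hedgehog-GFP gathers on basal membranes and protein induced with the block does not visibly do so. Endocytosis will be working throughout in both of your stocks. In that condition, the two schemes give puncta at broadly similar depths, mostly apical with some basolateral.

Mount a few constitutive discs just as you will mount the induced ones, using spacers so that the coverslip doesn't flatten them. Find the apical surface of the columnar cells, focus down through the receiving region, and note where the puncta lie relative to that surface.

Use those notes to find the signal quickly in your induced discs. Set the exposure on an induced sample, check background against an uninduced one, and collect your usual counting stacks, including the basolateral puncta. You don't need a separate validation experiment for this rough guidance, so go ahead and scout with the constitutive stock this week.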